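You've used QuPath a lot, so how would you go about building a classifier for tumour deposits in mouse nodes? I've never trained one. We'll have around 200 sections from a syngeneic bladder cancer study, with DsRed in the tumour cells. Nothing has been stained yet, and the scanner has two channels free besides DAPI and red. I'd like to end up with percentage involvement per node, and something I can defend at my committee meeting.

I'd train a pixel classifier and report tumour area as a percentage of node area. The staining matters most, because macrophages take up DsRed and can pass for small deposits. Follicular dendritic cells (FDCs) can also retain tumour-derived tdTomato in immunocompetent mice, and may do the same with DsRed. They form CD45-negative networks that make uninvolved nodes look positive, so they need their own marker. Use your spare channels for pan-keratin in far-red and CD21/35, for FDCs, in green. Check keratin on the primary first, since some bladder lines, including MB49, can express little. If yours is negative, use CD68 in that channel to help exclude macrophages. For paraffin sections, detect DsRed with a validated anti-RFP antibody, as processing largely destroys its fluorescence.

Pilot about ten sections, including an involved node, a naive node and, ideally, one draining an unlabelled tumour. Neither control can reveal transferred DsRed, so also look for red webs following CD21/35 in nodes draining labelled tumours, with IgD on an adjacent section to outline follicles. Then scan everything at 20x with fixed, unsaturated exposures, mixing treatment groups across staining batches.

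In QuPath, outline each node with a thresholder on smoothed DAPI, and trim fat and folds. Build a training image from 15 to 20 sections spanning mice, batches and burdens. Under Classify, Pixel classification, Train pixel classifier, start with random trees at 1 to 2 µm per pixel, using all channels and Gaussian features at a few scales. Draw small, balanced annotations for Tumour and Other, deliberately putting red macrophages and signal on CD21/35-bright networks in Other, then correct errors in the live preview. Avoid the Ignore class for normal tissue, as it drops out of the percentages. Set a minimum deposit size using your negative controls, then lock the settings and run the project by script. Re-examine any node that is positive only within follicles.

For your committee, hold out 20 to 30 sections from mice not used in training and annotate them blind, ideally with a second reader. Report Dice overlap, a Bland-Altman plot of percentage involvement and false positives in control nodes. Sample each node at evenly spaced levels, divide summed tumour area by summed node area, and treat the mouse as the experimental unit. Compare groups at matched primary size where possible, so that growth isn't mistaken for spread.

If deposits are large and bright, a simple threshold may do equally well once FDC networks are masked. If they are mostly single cells, use cell detection with an object classifier.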